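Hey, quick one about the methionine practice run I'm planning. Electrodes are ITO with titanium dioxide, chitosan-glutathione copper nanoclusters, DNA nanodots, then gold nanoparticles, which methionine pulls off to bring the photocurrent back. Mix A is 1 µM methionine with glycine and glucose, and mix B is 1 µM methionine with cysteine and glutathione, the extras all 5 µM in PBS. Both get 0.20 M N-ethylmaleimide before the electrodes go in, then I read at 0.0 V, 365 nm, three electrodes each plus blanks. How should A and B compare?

Both mixes contain the same methionine, and glycine and glucose should barely disturb the gold, so the comparison depends on masking B's 10 µM of thiol. N-ethylmaleimide needs accessible, reduced thiols near neutral pH, which fresh cysteine and glutathione in PBS provide. At a 20,000-fold excess, it should cap them within seconds, leaving too little free thiol to matter.

The products are thioethers, as methionine is, so some residual gold binding is conceivable. At tenfold excess, they would need a few percent of methionine's stripping activity to raise B noticeably. However, their sulfur is crowded and attached to an electron-withdrawing succinimide, making it a poorer ligand, and weak adsorption need not detach a particle.

Such concentrated reagent can also slowly modify methionine's amino group. That could affect the absolute response, but should affect both mixes equally if incubation times are short and matched.

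A and B should therefore give about the same photocurrent recovery above blanks containing N-ethylmaleimide, reflecting their shared 1 µM methionine. If B does run higher, the capped thiols without methionine would show whether the adducts are responsible.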